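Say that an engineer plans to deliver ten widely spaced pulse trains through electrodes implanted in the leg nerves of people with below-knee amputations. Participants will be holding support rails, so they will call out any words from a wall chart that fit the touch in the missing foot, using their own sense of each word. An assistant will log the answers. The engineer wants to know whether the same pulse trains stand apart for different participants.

Measure the separation between pulse trains inside each participant's answers, and correlate the separations between participants. The reason follows from how the log is produced.

On each trial, a word is either spoken or not. Present every train about 20 times in pseudorandom order, discard unfelt trials, and remove trains unfelt on more than a quarter of presentations. Averaging what remains gives x(a,k), the proportion of trials on which train a draws word k.

People give different words to the same electrically evoked touch. Suppose that, from train a to train b, one participant shifts a proportion p of answers from "thumping" to "whirring," while another shifts the same proportion from "beating" to "fizzing." Over those four words, their changes are

u = (−p, p, 0, 0) and v = (0, 0, −p, p).

Since u·v = 0, this shared boundary contributes nothing to word-by-word agreement. Subtracting a baseline m(k) cannot help, because

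[x(b,k) − m(k)] − [x(a,k) − m(k)] = x(b,k) − x(a,k).

Yet both vectors have length p√2. The quantity to compare is therefore the length:

d(a,b) = √Σₖ(x(a,k) − x(b,k))².

Calculate it for every pair of trains within each participant. You may first replace the proportions with that person's principal component scores, retaining 95% of the variance. For someone with several stimulation sites, scale each site's distance matrix by its maximum and average them. Because d(a,b) = d(b,a) and d(a,a) = 0, keep only the n(n−1)/2 unique distances, which is 45 for ten trains. Compute Pearson's r between these lists for every two participants.

A single strong boundary enlarges all distances that cross it and can dominate r. Therefore compare word and distance correlations with those from shuffled train labels, both overall and within clusters. Conclude that fine structure is shared when distances exceed words and chance within clusters, and that a split is shared when they do so only overall.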